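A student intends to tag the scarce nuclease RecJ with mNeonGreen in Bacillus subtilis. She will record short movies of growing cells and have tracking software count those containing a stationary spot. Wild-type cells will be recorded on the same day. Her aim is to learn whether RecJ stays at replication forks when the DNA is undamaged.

Question 1. Why might wild-type cells set the bar too low?

They cannot reveal spots caused by the tag. In growing E. coli, free Venus made from the recG or rep promoter forms apparently stationary, fork-like foci in around three cells in ten, compared with fewer than one in a hundred untagged cells.

Question 2. Can she simply subtract 30%?

She cannot. Results differ between labs, and the effect is unproven for her species, fluorophore and software. Her starting point is to check it with a strain expressing only mNeonGreen, made by deleting the recJ coding sequence from the fusion and retaining its expression signals. She should verify similar brightness, use identical imaging and tracking settings, and analyze at least three experiments blind.

Question 3. What would justify a claim of fork binding?

She also needs non-replicating fusion cells, and washed stationary-phase cells in salts are the first thing to try. She should make the claim only if the growing fusion outscores both those cells and the mNeonGreen-only strain by more than the scatter among replicates.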